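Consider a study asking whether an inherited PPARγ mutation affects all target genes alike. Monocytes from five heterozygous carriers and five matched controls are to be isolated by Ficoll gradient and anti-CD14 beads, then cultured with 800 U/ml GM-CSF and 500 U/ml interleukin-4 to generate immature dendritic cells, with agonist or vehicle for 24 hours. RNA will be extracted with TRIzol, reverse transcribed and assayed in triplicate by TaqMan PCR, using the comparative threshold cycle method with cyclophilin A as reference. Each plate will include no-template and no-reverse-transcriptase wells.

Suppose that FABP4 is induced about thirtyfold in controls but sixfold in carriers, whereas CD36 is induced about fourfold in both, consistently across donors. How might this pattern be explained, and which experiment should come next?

The obvious reading is that the mutation affects targets unequally. FABP4 may need high receptor occupancy or coactivator recruitment for full induction, whereas the remaining normal receptor suffices for CD36.

Could an agonist effect on cyclophilin A create this pattern? A shift shared by both groups would rescale all the inductions equally. A shift confined to carriers would have to be fivefold to explain FABP4, and it would lower their apparent CD36 response by the same factor. Indeed, dividing FABP4 induction by CD36 induction cancels the reference altogether, giving about 7.5 in controls and 1.5 in carriers. Normalisation cannot produce that difference.

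The next experiment should therefore address mechanism, using chromatin immunoprecipitation for PPARγ and a coactivator at both genes' response elements, in carrier and control cells with and without agonist. Selectively reduced receptor binding at FABP4 would suggest limiting occupancy, while normal binding with less coactivator would suggest defective activation. Either way, the original reading holds: carriers have a gene-selective defect in their response to agonist.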